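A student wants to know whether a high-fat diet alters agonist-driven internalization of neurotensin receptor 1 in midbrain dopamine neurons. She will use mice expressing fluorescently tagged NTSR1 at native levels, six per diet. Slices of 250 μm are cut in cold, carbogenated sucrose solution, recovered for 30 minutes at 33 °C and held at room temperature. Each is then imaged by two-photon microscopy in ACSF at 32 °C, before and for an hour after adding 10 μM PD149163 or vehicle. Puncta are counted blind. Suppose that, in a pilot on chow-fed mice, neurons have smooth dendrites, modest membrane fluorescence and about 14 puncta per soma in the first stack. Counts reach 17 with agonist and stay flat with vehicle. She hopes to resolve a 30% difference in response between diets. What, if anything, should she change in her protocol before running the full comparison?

The agonist adds only three puncta to a baseline of 14, so a 30% difference between diets amounts to about one punctum per soma. Six mice per group are unlikely to resolve that. The useful question is why an unstimulated neuron already has so many.

Poor slice health is unlikely, since injured dendrites usually bead and these are smooth. Flat vehicle counts argue against the laser or the warm bath driving internalization during imaging. Too little agonist is also improbable at 10 μM for an hour. None of these observations, however, tells us what happened before the first stack.

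A receptor in an endosome looks the same whenever it arrived there. Cutting can release neurotensin from terminals around dopamine neurons, and recovery at 33 °C then allows occupied receptors to internalize. A healthy cell could therefore reach the microscope with much of its response already spent. That would explain the high baseline, the modest membrane signal and the small increase together. If diet changes neurotensin stores, it could also create an apparent difference in agonist response.

Two other things could supply those puncta. Some receptor may normally reside inside the cell, and lipofuscin granules fluoresce under two-photon excitation, potentially rivaling a tag expressed at native levels. Both would already be present in the living animal, which lets us separate them from a slicing artifact. Tissue fixed by perfusion should show fewer puncta and a clearer membrane outline only if preparation is responsible.

I think internalization during preparation is the likeliest explanation, though the pilot does not prove it. She should postpone the diet comparison and repeat the pilot with the NTSR1 antagonist SR48692 in the cutting, recovery and holding solutions, looking for a lower baseline and a larger response. It needs a thorough, fixed washout before imaging, because residual antagonist would blunt that response. She should also compare her baseline with perfusion-fixed sections from tagged and untagged mice, which will show how many puncta predate slicing and how many are not receptor at all. The new response and its variation between mice can then set the group size.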